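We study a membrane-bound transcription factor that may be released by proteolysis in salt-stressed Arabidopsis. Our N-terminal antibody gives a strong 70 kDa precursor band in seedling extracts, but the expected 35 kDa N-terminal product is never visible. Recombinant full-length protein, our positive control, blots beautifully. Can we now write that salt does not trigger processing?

Your positive control contains only the precursor, while your conclusion depends on detecting the product. An antibody can respond strongly to one and weakly to the other, even when both are denatured and contain its entire epitope. How often this happens is unknown, so test your pair.

1. Prepare the product by digesting recombinant precursor or expressing the predicted fragment, and verify it by mass spectrometry.

2. Run matched dilutions of both forms for Coomassie staining and blotting. A well-stained product with little blot signal reveals a blind spot.

3. Within the linear ranges, estimate each response as blot intensity × sequence-calculated mass ÷ stain intensity. Divide seedling band intensities by their respective responses before comparing forms.

4. Add decreasing amounts of product to already denatured seedling extract and find its detection limit.

If a biologically meaningful spike is visible, report that any product accumulating under salt stress lies below that limit. Otherwise, the blank is inconclusive, and you need another antibody or targeted mass spectrometry of that gel region.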